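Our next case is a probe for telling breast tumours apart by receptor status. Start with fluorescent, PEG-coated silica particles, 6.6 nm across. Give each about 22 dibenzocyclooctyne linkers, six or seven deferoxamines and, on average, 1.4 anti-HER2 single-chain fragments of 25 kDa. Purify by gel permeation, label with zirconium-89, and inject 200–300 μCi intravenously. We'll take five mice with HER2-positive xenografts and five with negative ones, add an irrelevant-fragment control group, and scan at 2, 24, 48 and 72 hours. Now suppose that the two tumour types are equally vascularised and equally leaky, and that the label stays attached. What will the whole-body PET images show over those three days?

My first concern is whether the additions make the particle too large for the kidney. A 6.6 nm sphere occupies about 150 nm³. Roughly, 1.4 fragments add 40 nm³, and the linkers and chelators another 25 nm³, giving a diameter near 7.5 nm. Glomerular filtration falls gradually across this range, so a nearly neutral, PEG-coated particle should still pass slowly. Losing that route would take something nearer 10 nm, over twice the volume I estimate. The hydrophobic linkers could encourage aggregation, but PEG limits this, and gel permeation removes aggregates formed during conjugation.

Next I wonder whether the receptors saturate. Roughly a million receptors per cell and a hundred million cells per gram give 0.2 nmol/g. If I inject around 0.3 nmol of particles and the tumour takes up 10% of the dose per gram, that is 0.03 nmol/g. I would need several times more delivery to exhaust the binding sites.

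The timing also works. I would guess a blood half-life of around half a day, long enough for tumour entry but short enough to clear the background. Zirconium-89 has a 78-hour half-life, so about 53% remains undecayed at the last scan.

At 2 hours, I therefore expect the heart, large vessels and bladder to dominate, with little difference between groups. By 24 to 48 hours, HER2-positive tumours should stand out, at very roughly 10% of the injected dose per gram. Negative tumours and irrelevant-fragment controls should show only passive uptake of a few percent per gram. By 72 hours, the positive tumours should remain bright against a faint blood pool, with much of the unbound probe lost in urine, modest liver, spleen and kidney activity, and little in bone. The images should distinguish the tumours by receptor status.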